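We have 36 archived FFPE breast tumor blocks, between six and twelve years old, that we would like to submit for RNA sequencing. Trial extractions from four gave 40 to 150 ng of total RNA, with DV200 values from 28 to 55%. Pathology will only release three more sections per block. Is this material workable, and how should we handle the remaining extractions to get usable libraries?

Yes, most should be workable, though expect some failures near or below a DV200 of 30%. I'd use exome capture, such as Illumina RNA Prep with Enrichment, which tolerates degraded RNA well. Avoid poly(A) selection.

1. Make pilot libraries from your four trial extracts before cutting more, including the worst one.
2. Ask for 10 µm sections, freshly cut after facing off the oxidized surface. Keep them cold and dry, and extract within a few days.
3. Use an existing H&E to guide macrodissection where tumor content is low, and pool all three sections onto one column.
4. Use an FFPE kit such as RNeasy FFPE, including DNase. Time the 80 °C step carefully, since overheating fragments RNA, and elute in 15 to 20 µL.
5. Measure by Qubit and recheck DV200. Aim for at least 20 to 40 ng above 50%, and nearer 100 ng at 30 to 50%.
6. Follow the kit's FFPE settings, balance block age and study groups across batches, and sequence about 40 million read pairs each.

If yields are mostly low or you need noncoding RNA, use Takara's SMARTer Stranded Total RNA pico kit without fragmentation for the whole cohort. If the pilot fails, NanoString's Breast Cancer 360 panel is a good fallback where enough RNA remains.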